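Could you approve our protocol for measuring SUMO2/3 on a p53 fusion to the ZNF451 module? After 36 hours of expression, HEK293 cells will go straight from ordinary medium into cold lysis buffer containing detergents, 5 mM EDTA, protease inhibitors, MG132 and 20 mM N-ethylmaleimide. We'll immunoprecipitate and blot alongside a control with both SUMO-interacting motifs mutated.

Most people would ask about SUMO proteases, but your N-ethylmaleimide disables them. What caught my eye was an inhibitor that can divert a shared supply to competitors, leaving the target short. Host RNA probably does something comparable when it ties up a mutant RIG-I sensor at the expense of viral RNA.

In culture, MG132 can cut this fusion's modification, probably by trapping SUMO2/3 on other proteins. Reports differ, so one would omit such pretreatment unless a direct check showed a gain. That competition requires ongoing conjugation, however. Your cells meet MG132 only at lysis, when EDTA and N-ethylmaleimide halt SUMO transfer.

Run the protocol unchanged, and divide the SUMO2/3 signal by the fusion signal. Your double mutant is the right control, since altering only one motif can leave the module active in cells.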